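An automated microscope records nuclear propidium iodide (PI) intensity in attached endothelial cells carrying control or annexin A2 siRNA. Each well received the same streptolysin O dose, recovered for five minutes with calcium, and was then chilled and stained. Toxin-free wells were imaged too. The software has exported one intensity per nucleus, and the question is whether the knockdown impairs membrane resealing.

Nuclear signal roughly equals background plus remaining leak multiplied by staining time. Nearly sealed cells therefore brighten only slightly, forming a shifted dim peak or intermediate population that a valley threshold calls repaired. Sealed cells should match background, so cut at the 99th percentile of live, toxin-free cells.

Remaining leak also depends on injury and recovery: mild wounds and five minutes may let slow cells finish. Therefore, compare percentages above the cutoff after 1–2 minutes across several doses.

Findings vary between laboratories, so check by overlaying wounded and unwounded histograms.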